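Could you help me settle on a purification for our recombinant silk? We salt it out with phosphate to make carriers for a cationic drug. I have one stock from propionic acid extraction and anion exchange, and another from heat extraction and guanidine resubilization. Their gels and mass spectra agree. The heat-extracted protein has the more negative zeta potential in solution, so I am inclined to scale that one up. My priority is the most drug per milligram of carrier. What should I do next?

Make a small lot of spheres from each stock before you commit, because the charge ranking can flip during assembly. Acid-extracted silk that skips guanidine can give spheres about twice as negative, holding over half again as much doxorubicin. Differences in folding may change which residues face outward, and neither gels nor masses would reveal that.

Match the protein concentrations and add one volume of each stock to ten volumes of 2 M potassium phosphate at pH 8. Wash the spheres, measure their zeta potential in 10 mM NaCl, and look for pores by electron microscopy.

Next, leave 1 mg of spheres overnight in 1 ml of your drug at 25 µg/ml in water. Loading is (initial concentration − supernatant concentration) × volume / sphere mass. Run net-neutral rhodamine B alongside, since an advantage seen only with your drug points toward charge.

Scale up whichever stock wins this assay. If it is the acid stock, keep guanidine out of its preparation. The evidence for its advantage is preliminary and limited to one silk, so let your own spheres decide, and test release separately.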